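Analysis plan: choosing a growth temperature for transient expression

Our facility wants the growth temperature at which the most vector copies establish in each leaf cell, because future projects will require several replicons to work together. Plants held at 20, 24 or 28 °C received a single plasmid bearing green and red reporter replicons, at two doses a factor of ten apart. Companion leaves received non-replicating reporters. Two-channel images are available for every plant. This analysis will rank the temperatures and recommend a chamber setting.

Temperatures will be ranked by mean founder number, λ, estimated together with the green share, p. The percentage of double-positive cells cannot provide this ranking. Linked replicons arrive together but may establish unequally, and treating them as equal can underestimate λ by about half. A temperature that merely shifted the colour balance could therefore appear to restrict establishment.

1. We will tally green-only (G), red-only (R) and double-positive (B) cells for each plant and dose.

2. We will calculate λg = ln(1 + B/R), λr = ln(1 + B/G), λ = λg + λr and p = λg/λ.

3. Where plants agree on λ, we will fit a common value per condition by maximum likelihood, letting each plant keep its own p.

4. We will bootstrap plants for intervals on temperature differences, flagging samples with an empty single-colour class as having no finite upper bound.

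5. We will check control co-expression and stability across doses before attributing differences to establishment.

The recommendation will assume independent Poisson founders and no spread between cells.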